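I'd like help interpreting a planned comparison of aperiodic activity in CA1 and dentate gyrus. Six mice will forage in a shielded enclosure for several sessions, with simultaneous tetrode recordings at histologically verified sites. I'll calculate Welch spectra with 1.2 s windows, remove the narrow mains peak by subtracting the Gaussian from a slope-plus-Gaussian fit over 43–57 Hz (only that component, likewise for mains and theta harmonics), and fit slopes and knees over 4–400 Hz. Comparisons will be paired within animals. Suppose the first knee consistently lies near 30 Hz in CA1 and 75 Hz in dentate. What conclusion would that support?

I'll trace what could bend these spectra differently between tissue and fit. The shielding reduces interference, while the tetrodes, reference and amplifier can colour the signal. With a suitable high-impedance amplifier and a passband covering the fitted range, though, that colouring is small and largely shared by simultaneous recordings. A common reference or volume conduction would tend to make the sites more alike. I don't see a likely route to a 2.5-fold difference that follows anatomy in six mice.

The mains subtraction deserves a look because 50 Hz lies between the two knees. Removing the whole local fit would gouge out background, but only the Gaussian is subtracted, so the slope remains. The 1.2 s windows give bins about 0.8 Hz apart and confine the mains line to a few of them. An imperfect subtraction would leave a small bump or dip there, whereas moving a knee from 30 to 75 Hz requires reshaping more than an octave. The same reasoning applies to the narrow harmonics, so I'd dismiss this as an explanation.

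Finally, the fit could absorb broad gamma power, which is prominent in dentate and survives narrow peak removal. That might nudge the estimated knee. To produce the whole difference, it would need to be a large hump, which would generally show as a rise and return in the spectrum and as structured residuals, unlike a sustained change in slope. I'd look at those residuals before quoting the frequencies precisely.

I would conclude that the aperiodic spectrum differs between the regions during foraging, with the first knee about 2.5 times higher in dentate than in CA1. If each knee is read as a simple relaxation, 1/(2πf) gives rough timescales of 2 ms in dentate and 5 ms in CA1, although the spectra alone don't identify the synaptic, membrane or network properties responsible.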